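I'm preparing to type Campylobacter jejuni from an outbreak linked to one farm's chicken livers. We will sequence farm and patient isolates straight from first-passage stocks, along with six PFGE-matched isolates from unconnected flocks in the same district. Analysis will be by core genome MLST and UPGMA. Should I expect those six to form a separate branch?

Change during subculture is what most people would ask about, but first-passage stocks leave little opportunity for it.

What catches my eye is that your outsiders are preselected to resemble the insiders, and will then be sorted by resemblance. Having no epidemiological connection doesn't make organisms genetically distant. If a group is about as wide as the gap to its neighbors, merging the closest pairs first can bring in a neighbor ahead of a real member.

So one or more of the six might appear inside the outbreak cluster, seeming to implicate another flock. Listeria can behave this way, though I can only suspect it for Campylobacter. Compare their distances to the outbreak with the distances within it. If they are far larger, the algorithm probably matters little.

If the ranges overlap, neither UPGMA nor an allele threshold can be trusted to exclude them. Plan to define the outbreak as a clade: add an outgroup, use assembly-based or combined allele calls, and draw a rooted neighbor-joining tree. The six should fall outside the farm's clade. Verify this with whole-genome MLST or SNPs, and list the variants separating each from all members.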